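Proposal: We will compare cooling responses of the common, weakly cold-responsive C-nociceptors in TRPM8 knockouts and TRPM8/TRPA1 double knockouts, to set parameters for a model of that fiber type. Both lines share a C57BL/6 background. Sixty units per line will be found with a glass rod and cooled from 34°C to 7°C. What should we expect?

Review: Strain differences are the obvious concern, but the shared background answers it. More interesting is the use of a limited sample, gathered with one stimulus, to describe responses to another. Such samples can skip rare, highly active members, which misleads when the conclusion is meant to include them. In TRPM8 knockouts, that is probably how a rod search can overlook sparse, strong cold responders and understate what the skin still detects.

Your model, however, describes only a common nociceptor type. The rod finds those fibers readily, and an unseen class has no bearing on their parameters.

Expect modest firing, broadly similar in the two lines, beginning somewhere in the mid-twenties Celsius. Proceed with the mechanical search as written, cool every unit, and report spike count, peak rate and threshold for that fiber type.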